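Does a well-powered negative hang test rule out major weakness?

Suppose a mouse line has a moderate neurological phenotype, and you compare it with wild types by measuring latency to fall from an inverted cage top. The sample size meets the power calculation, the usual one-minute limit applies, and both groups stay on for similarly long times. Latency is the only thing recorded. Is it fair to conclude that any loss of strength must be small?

Recording only latency leaves out how the animals stayed up. Impaired mice can equal controls by barely moving, using their hind paws as hooks and looping their tails around the wires. Your power calculation concerns seconds on the grid, so a large loss of strength remains quite possible.

Repeat the test on video and score those three behaviors. They are described qualitatively from just one line, so check your own. Above all, take away the easy holds by using one metal rod, 3 mm across and about 90 cm long, fixed between posts roughly 60 cm above cushioning. Time three hangs of at most 60 seconds, noting whether each mouse lifts its hindquarters and travels or merely dangles. Score reaching a post as success. Test each trial separately, allowing for unequal variances or censoring successes when they are common. Most controls should succeed with practice.

Poor rod performance shows a motor deficit, though coordination and trunk control may contribute. With latency alone, say that the times were similar and that compensation or the cutoff could be hiding weakness.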